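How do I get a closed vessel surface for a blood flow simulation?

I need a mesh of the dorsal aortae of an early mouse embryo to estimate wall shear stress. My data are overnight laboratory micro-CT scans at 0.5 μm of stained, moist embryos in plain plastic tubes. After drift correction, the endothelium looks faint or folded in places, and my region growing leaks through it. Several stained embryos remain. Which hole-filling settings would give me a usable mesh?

Rescan before filling holes. Radiant heat near the source can blur and buckle endothelium, which drift correction cannot reverse, so your simulation could inherit false geometry. Set another embryo in just-melted cocoa butter inside a straw, and cover its position with a few snug layers of heat-reflecting Mylar. Then try simple thresholding, because the butter appears uniform at 0.5 μm despite its crystals. Support for shielding is thin, so compare a spare wrapped, then unwrapped. Check vessel widths against confocal images taken before staining, since preparation also shrinks lumens.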